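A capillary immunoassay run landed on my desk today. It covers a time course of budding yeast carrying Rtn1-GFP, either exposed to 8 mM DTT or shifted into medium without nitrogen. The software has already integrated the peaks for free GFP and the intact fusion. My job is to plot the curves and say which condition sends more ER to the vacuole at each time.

These peaks depend on vacuolar proteases just as western bands do, and this much DTT blocks them. Delivered but uncut reporter would sit in the intact peak, possibly flipping my answer. Autophagosome counts won't rescue me, because DTT-induced ER whorls bypass autophagosomes in this species. I'll request time-matched images with a vacuole lumen marker and compare background-corrected vacuolar GFP / whole-cell GFP, minus the untreated value. That ratio is pH-sensitive and unvalidated, so I'll check close calls by electron microscopy. The capillary curves get labelled as processing only.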